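EdU is meant to mark newly copied DNA. Yet I read that a dose tolerated by normal yeast can badly hinder copying in a mutant defective in packaging DNA. Nobody knows why, but the label makes the mutant look worse than it is.

Recording pipettes are meant to reveal connections between neurons, but in rat hippocampal slices they can find far fewer than imaging does, possibly because spilled ATP and GTP suppress transmission. Each method may dampen the activity it was brought in to measure.

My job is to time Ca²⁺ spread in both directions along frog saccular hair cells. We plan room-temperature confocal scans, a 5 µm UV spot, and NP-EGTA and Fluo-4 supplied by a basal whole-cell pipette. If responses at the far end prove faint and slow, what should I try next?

My delivery system also touches the working process, so sluggishness could be my own doing. The cage, like EdU, goes into every cell, and the pipette again brings an active solution. Continually renewed chelator probably drains approaching Ca²⁺. In rodent outer hair cells, patching can slow spread and manufacture an asymmetry; in frog I can only suspect it.

I'll try intact, unpatched cells next, giving up known concentrations. My starting recipe is the rodent one: 20 µM each of NP-EGTA AM and Fluo-4 AM, with 250 µM sulfinpyrazone, for 40 minutes, though cooler than its 37°C. I'll compare directions within batches at similar amplitudes. If patching is responsible, spread should become faster and more even.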